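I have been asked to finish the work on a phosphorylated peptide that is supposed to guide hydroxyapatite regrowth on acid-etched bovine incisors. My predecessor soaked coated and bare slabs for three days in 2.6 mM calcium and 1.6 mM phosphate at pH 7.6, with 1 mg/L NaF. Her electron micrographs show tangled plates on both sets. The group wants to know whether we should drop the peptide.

I notice that even the bare slabs gained a crust. This buffer is strongly supersaturated, so mineral probably formed spontaneously and buried whatever the peptide was doing. Trace fluoride would not necessarily prevent that. I cannot reject the coating until it has had a chance under slower deposition.

I will repeat the experiment in artificial saliva, noting its composition, with bare slabs and unphosphorylated peptide as controls. Beforehand, I will hold the saliva alone at 37 °C for a day. Sediment or rising extinction at 405 nm would tell me to reduce calcium, phosphate or pH and check again.

The slabs will get fresh medium daily, and I will section them on days three and six. I am looking for aligned crystals continuous with the enamel, alongside nearly bare controls. Nanoindentation will then give hardness recovery as (treated − etched)/(sound − etched).

The support for this approach comes from just one peptide family in vitro, so I will run the old buffer alongside to see whether the medium matters for ours.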